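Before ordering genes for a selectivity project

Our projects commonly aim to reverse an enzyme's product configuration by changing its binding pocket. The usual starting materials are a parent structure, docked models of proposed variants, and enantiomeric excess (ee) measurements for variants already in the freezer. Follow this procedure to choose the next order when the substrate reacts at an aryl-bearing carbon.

Base the order on quantum chemical transition-state energies. Counting near-attack conformations in molecular dynamics suits small aliphatic substrates, but here it can fall to chance. The likely cause is that crowding and stabilization by the ring become decisive only as the bond forms, so extra sampling does not help.

1. Keep the shortlist as broad as resources allow. Filtering on unvalidated counts could discard your best variant.
2. Put the parent and known variants of both preferences through steps 3–6 first. The method has little validation, all retrospective, so require it to reproduce reversals.
3. Extract about 300–350 atoms, including substrate, nucleophile, catalytic residues and pocket lining, because the surrounding residues create the selectivity. Set protonation from the mechanism, cap cuts with hydrogens, and fix selected boundary atoms to preserve the pocket's shape.
4. Optimize the reactant complex and each competing transition state at B3LYP-D3(BJ)/6-31G(d,p). This is the essential step, since it reaches the geometries that dynamics misses. Try alternative poses in case one lies lower.
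5. Obtain frequencies, zero-point energies and SMD solvation (dielectric constant 4) at the same level. Add the two corrections to 6-311+G(2d,2p) single points for better energies.
6. Evaluate ΔΔE = E(unwanted) − E(wanted) and ee ≈ tanh(ΔΔE/2RT). Allow for errors of several kJ/mol or more, using your controls to define ties.
7. Look for side-chain clashes to understand each gap. For epoxides, also check for contacts under 2.7 Å between the attacking oxygen and ring hydrogens, attack angles far from 145°, and twisting of the attacked carbon's ring away from a zero dihedral with the epoxide C–C bond. Keep ranking by energy, as no single feature accounts for everything.
8. Order variants with large positive gaps and reasonable barriers above the reactant complex, because selectivity does not guarantee speed.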